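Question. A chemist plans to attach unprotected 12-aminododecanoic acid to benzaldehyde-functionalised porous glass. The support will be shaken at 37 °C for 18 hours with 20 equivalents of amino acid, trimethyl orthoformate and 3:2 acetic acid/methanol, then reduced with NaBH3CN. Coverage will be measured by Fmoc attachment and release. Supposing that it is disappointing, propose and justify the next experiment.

Model answer. The scheme removes water by chemical consumption, in the presence of both groups to be coupled. A scavenger working this way may also react with those groups, whereas one that holds water in pores too small for them offers less opportunity. Here orthoformate might consume amine or turn surface aldehydes into acetals. Coverage would fall, and the chemist might wrongly decide that the glass has few accessible sites.

This argument alone cannot rank drying agents in acid. The useful fact comes from indole aldehyde resin, where unprotected ω-amino acids load directly from the same solvent, and excess 3 Å molecular sieves outperform orthoformate about threefold. The cause is unconfirmed, and the advantage may not carry over to glass.

The next experiment should therefore compare the two agents on equal small portions of support. Borrowing the resin recipe, for each 0.12 mmol of aldehyde, dissolve the amino acid in 7.5 mL of acetic acid and add it to the support with 5 mL of anhydrous methanol and 5 g of sieve pellets. Remove the pellets before reduction, which needs hood venting for hydrogen and HCN. Wash out sieve dust, since its weight depresses apparent coverage, and choose the agent that gives more Fmoc per gram of dry glass.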